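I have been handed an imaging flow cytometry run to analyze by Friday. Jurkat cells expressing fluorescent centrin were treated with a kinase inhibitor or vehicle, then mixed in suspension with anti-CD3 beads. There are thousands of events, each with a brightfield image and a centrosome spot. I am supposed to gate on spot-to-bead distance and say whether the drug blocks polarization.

Before drawing that gate, I need to know where the beads are. Jurkat cells can internalize them efficiently, and my two-dimensional images cannot reliably separate inside from on top. A drug that only reduced uptake could look like a polarization blocker. More events would just make that error more precise.

For Friday, I can report proximity and name engulfment as an alternative explanation. I have no trustworthy uptake frequency, but could get one by staining fresh, fixed, unpermeabilized samples for the bead antibody and counting unstained beads.

To answer the actual question, I want a planar stimulus and a confocal. I will bind mouse anti-CD3 to the cells (1 µg/ml, 20 minutes on ice), give them 15 minutes at 37°C on anti-mouse IgG-coated glass, fix, and add phalloidin. Using 0.2 µm stacks of random fields, I will score at least 70 cells per treatment for a centered centrosome at the glass. The drug might alter spreading, so I will also divide centrosome height by cell height and include a non-activating adhesive control.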